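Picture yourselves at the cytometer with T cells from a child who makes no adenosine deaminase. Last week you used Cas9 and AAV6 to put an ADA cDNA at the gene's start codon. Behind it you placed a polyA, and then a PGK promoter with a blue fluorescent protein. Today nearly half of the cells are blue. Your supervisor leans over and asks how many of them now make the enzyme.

You cannot answer yet. Blue tells you that PGK is working, but the enzyme depends on a different promoter, and it could be almost entirely absent. The promoter you added may suppress the native one. A polyA ends a transcript, but it need not stop neighbouring promoters from affecting each other. That explanation is unproven, and the failure is documented only narrowly, so check your own locus.

Stain for ADA in edited, unedited, donor-only and healthy cells. Subtract background from the positive fraction and divide by the blue fraction. You want a ratio near one, with staining as bright as in healthy cells. If it is low, amplify the junction using one primer outside the homology arm. Plenty of correct insertion without protein sends you back to the design.

And here is the design to start with next time. Remove the cDNA's stop codon, then add P2A, the reporter, WPRE and polyA, with no internal promoter. Now the ribosome has to make ADA on its way to making blue. Stain again, and confirm enzyme activity.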